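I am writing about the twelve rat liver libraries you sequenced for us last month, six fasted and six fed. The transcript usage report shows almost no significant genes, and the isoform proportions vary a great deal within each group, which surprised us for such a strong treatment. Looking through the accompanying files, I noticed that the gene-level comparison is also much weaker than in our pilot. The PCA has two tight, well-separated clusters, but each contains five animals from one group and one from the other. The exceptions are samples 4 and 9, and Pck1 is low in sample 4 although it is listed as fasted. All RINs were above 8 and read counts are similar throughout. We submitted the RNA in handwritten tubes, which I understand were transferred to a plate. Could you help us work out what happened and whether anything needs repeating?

The most likely explanation is that samples 4 and 9 were swapped. Pck1 should be high after fasting, and one misplaced animal in each group would inflate the variation and weaken both analyses. Probably nothing needs resequencing.

Please check that sample 9, listed as fed, has high Pck1, G6pc and Cpt1a with low Fasn and Srebf1, and that sample 4 shows the reverse. If so, a swap is much more likely than a feeding error or an animal that didn't eat.

A handwritten 4 and 9 are easily confused, so the exchange could have happened during our plate transfer, or earlier at labelling. We will compare the submission form, plate map, index assignments and any retained tubes. Could you check your dissection records, including body and liver weights, and send us any original RNA or tissue from those animals? Pck1 and Fasn qPCR on these would help locate the error. If the rats are outbred, matching variants in the reads to tissue DNA could establish identity directly.

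If the swap is confirmed, we will correct the labels, document the change and rerun both reports. Otherwise, I would omit both samples and analyse five against five, since relabelling on expression alone is hard to defend. We can run that comparison first, and I would expect the gene-level response to recover, although isoform changes may be more modest.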